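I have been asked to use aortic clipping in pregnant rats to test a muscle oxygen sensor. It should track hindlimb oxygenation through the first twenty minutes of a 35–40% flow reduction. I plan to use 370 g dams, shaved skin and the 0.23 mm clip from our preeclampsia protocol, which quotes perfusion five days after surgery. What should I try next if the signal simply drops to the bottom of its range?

I would be tempted to change the gain. But my supposedly known input was characterised after days, and I will use it within minutes. Given time, a living system can make good much of a shortfall, leaving little sign of how large it was. Yeast mutants with poor chromosome pairing can look far healthier after a long meiotic arrest, probably because they go on accumulating the DNA breaks that pairing needs.

Those five days are the rat's waiting period, and she probably compensates during them. My sensor would meet the deficit before that relief, so I might reject a sound instrument for reporting severe deprivation correctly.

The relevant fact is that a 0.23 mm clip is nearly occlusive at first, taking away about 85% of distal aortic flow. I should change the clip before touching the sensor. I will try 0.43 mm, keeping 0.38 and 0.48 mm handy because that starting value comes from older work. Using a transit-time probe downstream, I will compare ten minutes of baseline with five minutes after clipping, and retest the sensor once the fall is 35–40%.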